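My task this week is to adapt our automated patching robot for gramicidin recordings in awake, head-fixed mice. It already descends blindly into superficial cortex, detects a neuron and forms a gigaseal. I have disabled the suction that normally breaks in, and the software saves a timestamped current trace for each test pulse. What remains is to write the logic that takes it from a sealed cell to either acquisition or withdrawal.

Usable patches in living mouse cortex perforate within about 10 minutes when the gramicidin is warm, freshly mixed and at 80 μg/mL. Those with series resistance (Rs) still over 100 MΩ at that stage reportedly never get there. The membrane is the same whether a robot or a person holds the pipette, so a slice-style timeout of 30–60 minutes would just idle my rig for 20–50 extra minutes per failure.

I will build the sequence this way.

1. The program prompts me to heat the internal (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C right before the run. I combine 980 μL with 20 μL of 4 mg/mL gramicidin in DMSO, vortex 40 seconds, sonicate 20 seconds and back-fill. I will skip any gramicidin-free tip fill, which could delay opening.
2. Seal detection sets time zero and triggers a −10 mV pulse every 30 seconds.
3. The code computes Rs in MΩ as 10/peak in nA twice, from the sampled peak and from an exponential projected back to pulse onset, then averages them.
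4. A stable Rs below 100 MΩ launches acquisition. An Rs above that at 600 seconds triggers withdrawal, with no exception for a gentle downward slope.
5. Compensation stays disabled to protect the patch during large current fluctuations. My analysis will use Vm = Vcommand − 0.9 × I × Rs.

I must not flag a steep decline over minutes as rupture, because twentyfold is ordinary. Instead I will flag a sudden, sustained shift of the GABA-A reversal from its awake value, roughly −60 mV, toward zero. A final suction pulse should produce that shift in intact patches.

The timeout has not been rigorously tested, so I will review all the early curves, including aborted ones. Mostly failures means making new solution. If successes bunch near 600 seconds, I will let a few slow patches run, and raise the limit only if they become recordable.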